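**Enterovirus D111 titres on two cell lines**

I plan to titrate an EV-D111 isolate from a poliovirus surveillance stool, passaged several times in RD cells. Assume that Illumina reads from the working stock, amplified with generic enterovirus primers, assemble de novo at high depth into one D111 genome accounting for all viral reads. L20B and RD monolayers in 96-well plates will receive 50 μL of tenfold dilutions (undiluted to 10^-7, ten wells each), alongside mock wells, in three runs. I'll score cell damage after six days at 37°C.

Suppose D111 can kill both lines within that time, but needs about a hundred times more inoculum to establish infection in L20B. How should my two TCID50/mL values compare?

An endpoint titre measures how far a stock can be diluted and still infect half the wells of a given cell line. Since D111 kills both lines within six days, visible damage will report infection in each.

L20B cells express the human poliovirus receptor, so with a surveillance stool it is natural to ask whether hidden poliovirus could be causing the damage. To shift the L20B endpoint, it would have to make up roughly a percent or more of the stock's infectivity. Generic enterovirus primers amplify poliovirus too, and deep sequencing should readily reveal that share. Every viral read from this working stock belongs to D111, so that explanation can be set aside.

Needing a hundred times more inoculum moves the endpoint two tenfold steps towards the undiluted stock. For example, 10^7 TCID50/mL on RD would correspond to about 10^5 on L20B, with a few tenths of a log of scatter between runs. Your L20B titre should be about a hundredfold, or 2 log10, lower than your RD titre.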